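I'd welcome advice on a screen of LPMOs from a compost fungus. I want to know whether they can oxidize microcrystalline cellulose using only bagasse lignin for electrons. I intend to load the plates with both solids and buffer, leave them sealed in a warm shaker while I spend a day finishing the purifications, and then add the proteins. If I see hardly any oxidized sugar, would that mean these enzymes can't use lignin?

That reading would not be enough to rule them out, because your schedule could be reducing the signal. For MtLPMO9 with wheat-straw lignin as sole donor, the yield falls when lignin and swollen cellulose sit together for 24 hours at 50 °C before the enzyme goes in, even with everything left in the vessel. Not all labs get the same result, and your materials are different, so treat it as a possibility to test.

Change the screen so that unsoaked lignin and protein go onto the cellulose at the same time. Give each enzyme separate wells with 1 mM ascorbate, to establish that it can oxidize this cellulose at all.

If loading early matters to you, choose an enzyme that gives measurable product with lignin and run both schedules in triplicate. Include protein-free blanks for each, and allow equal time after protein addition. A deficit larger than the spread among replicates means that early loading costs yield. Preload only if it matches or beats simultaneous addition, and otherwise judge your enzymes from the freshly assembled wells.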